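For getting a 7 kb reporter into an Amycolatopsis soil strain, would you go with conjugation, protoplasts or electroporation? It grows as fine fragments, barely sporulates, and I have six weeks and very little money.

I'd use conjugation from E. coli ET12567/pUZ8002. It's cheap, works with mycelial fragments and avoids methylation-dependent restriction. Your vector needs oriT and, ideally, an integrase. Check antibiotic sensitivity first, and remember that phiC31 sites aren't dependable in Amycolatopsis.

Mix washed, log-phase donors with young mycelium at several ratios on soya flour mannitol agar containing 10 mM magnesium chloride. After 16 to 20 hours at 30 °C, overlay with your antibiotic (typically apramycin, 50 µg/mL final) and nalidixic acid (25 µg/mL). Skip the spore heat shock, allow 7 to 14 days, then restreak and confirm by PCR.

If week three brings nothing, electroporate young mycelium washed in cold water, using unmethylated DNA. Start there if your vector lacks oriT. If the fragments clump during washing, see whether room temperature washes keep them dispersed. Protoplast regeneration takes too long to optimise.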